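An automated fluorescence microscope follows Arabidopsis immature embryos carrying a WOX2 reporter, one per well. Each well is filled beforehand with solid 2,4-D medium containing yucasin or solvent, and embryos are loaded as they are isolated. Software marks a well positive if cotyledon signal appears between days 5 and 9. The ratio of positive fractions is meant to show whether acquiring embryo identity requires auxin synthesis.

Prefilled wells expose the embryos to yucasin immediately after isolation, when it can kill them all. Consider what that does to the ratio.

A true positive requires an explant to survive, with probability s, and then to activate the reporter, with conditional probability p. The expected positive fraction is s × p. Writing y for yucasin and c for control gives

R = (s_y / s_c) × (p_y / p_c).

Only the second factor concerns embryo identity. If s_y is zero, R is zero whatever the true requirement for auxin. Healthy controls establish only s_c, and no correction can recover p_y without survivors.

The design must therefore bring the first factor close to one. Hold all embryos on 2,4-D medium without yucasin for one day, and then load both sets of wells. Exposure still precedes the first signal by about five days, although auxin made earlier could contribute. Score growth and bleaching in bright-field images to estimate s independently, which also checks a hazard so far described by just one laboratory. Read R as an effect on identity only when survival is high in both groups.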